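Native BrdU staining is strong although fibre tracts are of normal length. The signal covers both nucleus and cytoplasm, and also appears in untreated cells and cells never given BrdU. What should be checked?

Signal in cells that never saw BrdU is detection background, most likely from excess antibody or inadequate blocking. Run these controls on BrdU-free cells at identical exposure:

- Omit both antibodies. Remaining signal is autofluorescence, so use fresh formaldehyde and quench with 100 mM glycine.
- Use secondary alone. If signal appears, switch to a cross-adsorbed secondary at 1:1,000.
- If staining requires the primary, titrate it down, block for an hour in 5% BSA, and change clone if that fails.

For the next attempt, pre-extract with 0.5% Triton X-100 in CSK buffer for five minutes on ice before fixation, which should clear most cytoplasmic staining. Include BrdU-labelled cells given 1 µM camptothecin for an hour as a positive control. They should show nuclear foci while BrdU-free cells stay dark.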